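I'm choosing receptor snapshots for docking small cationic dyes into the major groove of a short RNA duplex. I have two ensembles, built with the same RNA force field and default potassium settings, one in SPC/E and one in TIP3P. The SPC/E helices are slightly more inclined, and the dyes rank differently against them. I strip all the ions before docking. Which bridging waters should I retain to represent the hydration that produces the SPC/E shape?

Ensembles like these usually come from a setup that loads an ion file to suit the chosen water. Selecting SPC/E therefore also selects a different potassium, commonly one with a smaller radius parameter and a deeper well. It contacts the major groove and phosphates more often, and the helix becomes more inclined, probably because backbone repulsion is better screened. After you delete the ions, the snapshots keep that shape. You may thus be discarding its main cause, from the very groove you are docking into.

Check your topologies. If the ion parameters are identical, this explanation doesn't apply. Otherwise, do the following before choosing waters.

Build the two missing systems by exchanging ion parameters between the waters. Hold box size and ion counts constant across all four, and run replicates of roughly a microsecond. Use the exchanged systems as controls, and keep them out of your docking library.

Measure mean inclination after trimming two base pairs from both ends, since fraying distorts the termini and any end-to-end length. Label the means SS, ST, TS and TT, with the first letter for water and the second for ions. Ions contribute (SS − ST + TS − TT)/2, and water contributes SS − TT minus that amount. Should SS − ST and TS − TT disagree beyond replicate scatter, report that the two factors interact.

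Next, return to the unstripped trajectories and count K⁺ by its distance to the nearest RNA atom. Put the boundaries at the troughs, around 3.5 and 6.3 Å, and note where the contacts occur. Equal bulk salt tells you little about these counts.

If both occupancy and inclination follow the ion parameters, you have no basis for picking waters as the main source of that shape. Dock against both matched ensembles and report the ranking's sensitivity to the setup. This behavior is only thinly documented, and the controls won't reveal which ensemble is closer to reality.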